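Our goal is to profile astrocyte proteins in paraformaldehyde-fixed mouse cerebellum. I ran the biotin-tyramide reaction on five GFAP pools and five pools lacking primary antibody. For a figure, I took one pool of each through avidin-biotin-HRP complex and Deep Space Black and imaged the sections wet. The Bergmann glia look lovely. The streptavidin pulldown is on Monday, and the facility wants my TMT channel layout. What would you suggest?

Book ten randomized channels, including two for the imaged pools. Treating those as spent histology needlessly costs a replicate per group, since hot SDS probably strips avidin off the tissue-bound biotin. Before Monday's pulldown, sonicate every pool individually and give it an hour at 99 °C in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate. Afterward, look for each imaged pool beside its unstained partners on a clustered heatmap. Subtle effects remain possible, so compare stained-to-unstained log ratios with unstained-to-unstained ones, and model staining if a consistent excess appears.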